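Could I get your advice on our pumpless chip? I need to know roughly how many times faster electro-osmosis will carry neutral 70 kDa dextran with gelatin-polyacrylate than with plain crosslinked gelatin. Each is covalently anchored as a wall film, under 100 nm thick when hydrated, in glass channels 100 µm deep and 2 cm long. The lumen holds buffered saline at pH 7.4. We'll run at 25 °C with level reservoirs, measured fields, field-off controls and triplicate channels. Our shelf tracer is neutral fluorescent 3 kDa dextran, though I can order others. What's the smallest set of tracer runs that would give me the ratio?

The number of runs turns on whether your 3 kDa dextran would travel differently from the 70 kDa material. In saline, the electrical double layer is around a nanometre thick, so the flow is generated within and immediately beside the coating. Across almost the entire lumen, the liquid moves as a plug and carries neutral molecules at the same speed regardless of size.

Sieving could matter if the gel filled the channel, a case where findings on tracer size vary from lab to lab. Your two films together occupy less than 0.2% of its depth, however, so even if the small dextran enters them and the large one is excluded, the effect on average speed is negligible. The larger molecule is only about 12 nm across, far too small to be hindered by a 100 µm lumen. Neutral dextran also has little reason to bind appreciably to either coating.

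The smaller tracer will diffuse faster, spreading a few hundred micrometres over several minutes. That broadens a band without shifting its centre, so measure the centre's movement, since first arrival would exaggerate the speed. Pressure-driven drift could distort the slower gelatin measurement, but your level reservoirs and field-off controls already address it. Plain gelatin may give very little flow, and if that is indistinguishable from drift, your result will be a lower bound on the ratio. Ordering another dextran would not make that flow any larger.

Use the shelf 3 kDa tracer alone in three channels of each coating, giving six powered runs with their planned field-off readings. Subtract the drift, divide each velocity by its measured field, and divide the gelatin-polyacrylate mean by the plain gelatin mean. I am very confident that this ratio will apply to neutral 70 kDa dextran at the precision you need.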